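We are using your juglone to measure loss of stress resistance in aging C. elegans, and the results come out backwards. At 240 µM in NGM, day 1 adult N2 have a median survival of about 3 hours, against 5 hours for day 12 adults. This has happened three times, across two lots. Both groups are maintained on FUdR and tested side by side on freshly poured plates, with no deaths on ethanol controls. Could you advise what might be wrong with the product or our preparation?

A product or preparation fault is unlikely, given that two lots agree and both ages share fresh plates. The likeliest explanation is your day 1 baseline. Juglone resistance can start low, peak near day 3 and then decline, with day 12 worms still outlasting day 1 worms. Your two ages would miss that decline. These factors may contribute:

1. Defenses may strengthen in early adulthood. Older worms also feed less and might take in less juglone, though that is untested. Compare both ages on plates without bacteria, where a smaller gap would suggest feeding.
2. FUdR can increase stress resistance, and your older group has had much longer on it, although the early rise can occur without it. Age a parallel cohort without it, transferring daily during laying.
3. Your day 12 animals may be a hardy subset. If many die or are censored beforehand, use day 8 instead.

The age pattern differs between labs, so check yours on days 1, 3, 5, 8 and 12, with and without FUdR, using three plates of 30 per group. Measure decline from the peak you observe. Keep 240 µM, and load all groups together because juglone decays within hours. Check that motionless young worms are dead by moving some to plain NGM overnight.

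Cross-check the same ages on 2 to 4 mM paraquat, scored daily, and with 37°C heat on plates, which requires no uptake. If only juglone shows the reversal, report it as specific to that assay. Switching to severe peroxide stress may not help, as resistance to it can rise until about day 10.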